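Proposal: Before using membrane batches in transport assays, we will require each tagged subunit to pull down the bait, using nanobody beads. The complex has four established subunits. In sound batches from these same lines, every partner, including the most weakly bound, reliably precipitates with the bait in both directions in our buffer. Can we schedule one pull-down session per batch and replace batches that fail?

Review: Antibody heavy chains often obscure such blots, but nanobody beads avoid that.

A pass-or-discard rule causes trouble when some genuine cases cannot satisfy it. Plant genome searches, for instance, lose real upstream regulators by rejecting all that sometimes appear fused to the main coding sequence. Likewise, membrane subunits can fail reverse precipitation. Labs differ on this, so an uncharacterized complex needs checking by native co-migration, with untagged controls and reduced detergent for missing bands.

Here, however, even the weakest partner passes with these exact tags and conditions. There is no class of true member for the rule to lose, and a failure points to that batch or run. Schedule one session per batch, with routine input and negative controls, and replace failures as proposed.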